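Dear student,

To tell a fly's sex from its stained brain, anatomists compare the sizes of structures. Standard compartments serve them less well than they might, because the most enlarged male regions cut across those borders and get measured with ordinary tissue.

Pharmacologists have a related difficulty with receptors that push the messenger cAMP up through one pathway and down through another. The cell seems undisturbed until one pathway is disabled. Both fields find the effect by taking a total apart, which brings me to your plan.

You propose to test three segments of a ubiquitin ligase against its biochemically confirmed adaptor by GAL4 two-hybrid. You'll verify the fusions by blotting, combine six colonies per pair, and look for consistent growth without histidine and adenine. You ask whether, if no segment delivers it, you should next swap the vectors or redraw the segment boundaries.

Your spots are totals too, and can bury what one member does. A responding colony would be like the enlarged brain region, lumped in with unremarkable neighbours. Unlike the receptor, it has no opponent to disable, but it may be too rare to get picked. You could end up rebuilding a perfectly good construct.

True interactions can activate reporters in only 5–20% of colonies, though nobody knows how widespread this is. So keep your constructs, and patch 50–100 colonies singly for each, including the full-length ligase and both empty-vector controls. Count the fraction responding, and accept a segment that exceeds background in two separate transformations, even if most of its colonies never grow.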